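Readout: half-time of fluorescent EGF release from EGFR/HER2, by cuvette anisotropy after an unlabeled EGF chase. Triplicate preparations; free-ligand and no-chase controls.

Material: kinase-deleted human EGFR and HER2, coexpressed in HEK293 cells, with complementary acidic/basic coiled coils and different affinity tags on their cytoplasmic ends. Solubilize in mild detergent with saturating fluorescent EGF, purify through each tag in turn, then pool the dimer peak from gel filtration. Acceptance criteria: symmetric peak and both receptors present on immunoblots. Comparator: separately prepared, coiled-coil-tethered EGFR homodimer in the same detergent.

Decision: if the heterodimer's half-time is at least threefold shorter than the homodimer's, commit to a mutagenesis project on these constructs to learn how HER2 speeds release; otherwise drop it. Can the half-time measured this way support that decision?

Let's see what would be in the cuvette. There should be tethered EGFR/HER2, but with EGF saturating, EGFR also has a strong competing partner in itself. Neither peak shape nor the presence of two bands would expose a similarly sized homodimer, so purity rests entirely on the coils and tags working as intended. No argument from the design can tell me how well they do. Experimental evidence on this pair, though sparse, indicates that something like half the purified dimers can still be EGFR homodimers, for reasons that remain unclear.

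Suppose that holds for your pool. HER2 binds no EGF, so heterodimers carry only a third of the bound label. Even if they released it instantly, the total would reach one half only when the homodimer signal had fallen to three quarters of its starting value. For exponential release, that takes about 0.42 homodimer half-times. The largest apparent acceleration would thus be about 2.4-fold, and you would abandon the project however powerful HER2's effect was.

I wouldn't decide on that number. Quantify both receptors in an aliquot of each preparation, using mass spectrometry with peptide standards. If only these two dimers are present, moles of HER2 divided by moles of EGFR estimates the heterodimer's share of the label. Subtract the comparator curve, weighted by the remaining share, and judge the corrected half-time against your threshold.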